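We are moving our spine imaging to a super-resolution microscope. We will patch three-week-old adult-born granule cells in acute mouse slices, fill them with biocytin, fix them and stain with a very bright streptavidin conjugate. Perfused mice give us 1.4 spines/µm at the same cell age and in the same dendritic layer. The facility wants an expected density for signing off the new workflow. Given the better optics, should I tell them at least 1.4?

What stands out is that these immature cells will be sliced and patched alive before fixation. Such cells can show about 45% fewer spines than perfusion-fixed ones, even when brilliantly filled. New spines may retract, although that is unproven, and no microscope can resolve a spine that has gone. The spine gains known from sliced CA1 concern unpatched neurons of another type.

Give the facility a provisional expectation of 1.4 × 0.56, or about 0.8 spines/µm. The factor rests on little evidence and could lie between 0.4 and 0.75, or further out with your protocol, so density makes a poor acceptance criterion.

Sign off the optics using perfused tissue instead. Then image both preparations on the new instrument, holding time since slicing, filling duration and fixation constant. Divide mean filled density by mean perfused density to obtain your own factor.

In later experiments, keep treated and control cells within one preparation. When relating the results to your older work, compare treated-to-control ratios, which transfer better than absolute densities.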